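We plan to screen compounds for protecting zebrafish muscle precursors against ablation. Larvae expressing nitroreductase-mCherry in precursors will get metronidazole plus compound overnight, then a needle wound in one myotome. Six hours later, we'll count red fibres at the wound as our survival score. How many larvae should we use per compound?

Settle the score before the numbers. You're inferring living cells from a marker that can outlast them, and such markers get credited to their source wherever they land. In PET tracking, radioactive metal from dead cells settles in bone and mimics cell arrival. Your dying precursors probably release mCherry that enters injured fibres, so useless compounds could look protective, however many larvae you use.

After ablation and wounding, existing fibres can turn briefly red without any precursor ever fusing. Score survival by counting intact mononucleate precursors against vehicle controls, omitting fast-moving, debris-laden phagocytes. For repair, image before wounding, hours afterwards and daily for three days. Exclude fibres that were already red or that redden early and fade, then base your sample size on the variation in those corrected counts.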